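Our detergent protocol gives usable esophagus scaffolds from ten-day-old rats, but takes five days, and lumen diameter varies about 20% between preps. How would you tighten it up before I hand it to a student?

I'd standardize the tissue's length and lumen support first, since stretch and collapse probably explain much of that 20%. Use pups within a narrow weight range, cut between the same landmarks, and measure the segment in situ. Tie it between two cannulas at that length, then perfuse gently, starting around 0.1 mL/min with an open outlet. If you use agitation, thread it over loosely fitting PTFE tubing of one size and flush at each solution change.

Before changing anything, measure a few scaffolds three times, remounting each time, to see how much variation comes from measurement. Photograph them submerged, at the same position and pressure, because paraffin sections distort the lumen.

Five days is probably more than such thin tissue needs. Run one batch at half, three quarters and full detergent time, with three or four per group and littermates split between groups. Keep concentrations and washes unchanged. Choose the shortest that gives no nuclei on DAPI, intact layers on H&E and under 50 ng DNA per mg dry weight, pooling if necessary. If only DNA fails, add a few hours of DNase.

Give the student a sheet with fixed volumes, temperatures, stopping points and pass/fail photos, and run one batch together. If time is short, keep the five days and fix only the mounting.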